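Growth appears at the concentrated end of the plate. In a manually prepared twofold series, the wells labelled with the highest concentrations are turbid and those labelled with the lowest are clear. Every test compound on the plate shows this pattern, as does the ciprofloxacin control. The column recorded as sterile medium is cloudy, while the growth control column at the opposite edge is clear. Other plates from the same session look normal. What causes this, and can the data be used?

The plate was almost certainly rotated 180 degrees relative to its map, either during loading or at reading. That one error explains both the reversed series and the swapped controls. Pipetting the dilutions backwards would not swap the controls, and contamination or precipitation would not explain the clear growth control.

To confirm it, find the moulded A1 mark on the plate base and compare it with the labels and the map:

- If the wells look right by eye but the exported data are reversed, the plate went into the reader backwards. Reread it if it is still fresh, or remap the original readings.
- If the labels are only on the lid, the lid may have been replaced the other way round. Go by the base coordinates.
- If the pattern is reversed against the moulded coordinates too, the plate was probably loaded while turned around, or the columns alone were filled in reverse order.

The distinction matters because rotation reverses the rows as well as the columns. On a 96-well plate, A1 becomes H12 and B2 becomes G11, so flipping only the concentrations would assign results to the wrong compounds. The ciprofloxacin row is your best landmark: after rotation, its characteristic endpoint should appear in the opposite row, such as A instead of H. A coloured compound or an empty row provides another check.

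The data can be used if you can establish the orientation from such evidence, the remapped controls pass, and the ciprofloxacin MIC falls within the expected range for your strain. Keep the raw file, document the correction and confirm any hits in the next run. If the row identities remain uncertain, or these are formal or clinical results, repeat the plate. The other plates stand on their own controls.

For future runs, mark the A1 corner on both base and lid, and check the two control columns by eye before reading.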